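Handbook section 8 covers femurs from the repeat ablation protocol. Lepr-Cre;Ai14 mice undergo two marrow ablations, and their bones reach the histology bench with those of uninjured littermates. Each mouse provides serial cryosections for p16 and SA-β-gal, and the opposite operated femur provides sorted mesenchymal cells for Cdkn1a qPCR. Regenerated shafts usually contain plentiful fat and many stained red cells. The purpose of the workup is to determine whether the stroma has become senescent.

1. Add perilipin and LepR antibodies to each marker stain, on adjacent sections if necessary. Adipocytes formed from stroma stay red and probably carry most of the signal, so pooled counts overstate stromal involvement.
2. Trace positive nuclei through z-stacks, because a fat cell's flattened nucleus can look stromal.
3. Record red cells as adipocytes, perilipin-negative LepR-positive stroma, or other. Every later conclusion depends on this split.
4. Tally all cells (N) and positives (P) per marrow area for each type and mouse. P/ΣP identifies the main carrier, while P/N gives each type's rate.
5. Compare N and rates with same-sex controls, since females can gain more fat. Extra adipocytes at a steady rate indicate altered composition. A stromal claim requires a raised stromal rate.
6. Never assign cell identity from the qPCR, because sorting yields a mixture missing most mature adipocytes.
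7. Where possible, repeat the co-stains in p16-creER reporters given tamoxifen two days before harvest, as the supporting evidence is still slim.
8. Report "senescence-associated markers" by cell type, because stains do not establish function.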